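Evidence that one requirement has been met will exaggerate success when others remain. In Arabidopsis repair mutants, chromosomes may look mended at the first meiotic division, only to fall into pieces at the second. Probably the fragments were merely held against their sister chromatids until those separated.

In Hydra lacking head and foot, a wound held open activates the Wnt genes associated with head formation. Yet the AEP strain, for all that expression, builds no extra head, possibly because inhibition is stronger there. The mechanisms differ, but each reassuring sign stops short of the outcome.

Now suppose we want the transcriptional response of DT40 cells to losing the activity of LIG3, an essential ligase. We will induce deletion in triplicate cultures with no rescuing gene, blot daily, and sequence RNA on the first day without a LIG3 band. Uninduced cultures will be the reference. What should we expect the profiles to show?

Notice that detection is being trusted to certify function. The band is our whole-looking chromosome, our Wnt signal, and it may suggest a working enzyme after the work has stopped. Since apoptosis starts around day 4, we would probably profile dying cells, if the band vanished at all, and mistake their death programme for the immediate response.

Extract ligation can collapse by days 2 to 3, well ahead of the band. The reason is unknown and the record across laboratories is mixed, so check before sequencing. Follow apoptosis and the joining of cohesive-ended plasmid by whole-cell extract through day 5, including day 3.5. That assay is dominated by LIG3, although LIG1 and LIG4 contribute to repair inside cells. Collect RNA between the loss of joining and the rise of apoptosis, typically on days 3 and 3.5, with the band still there if need be.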